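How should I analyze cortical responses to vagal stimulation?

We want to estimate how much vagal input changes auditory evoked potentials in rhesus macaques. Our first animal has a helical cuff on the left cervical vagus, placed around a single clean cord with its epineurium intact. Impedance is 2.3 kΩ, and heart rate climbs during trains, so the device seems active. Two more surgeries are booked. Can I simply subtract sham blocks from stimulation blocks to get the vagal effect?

Best answer: That subtraction gives the effect of everything inside the cuff, and your rising heart rate suggests it may include the sympathetic trunk. In rhesus macaques, the trunk often adjoins the vagus and can share its covering. Impedance cannot reveal this.

In the coming surgeries, trace the trunk under magnification along about 3 cm of vagus and dissect it away. If they are merged, delicately open the common epineurium and part them without injuring fascicles. Keep the trunk outside both contacts and the anchor.

Before closure, test under propofol with spontaneous breathing. Give 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds on either side. Step up from 0.2 mA until respiratory rate repeatedly drops by more than 20%, usually around 0.8–1.2 mA. Heart rate should barely move. If it climbs, inspect, reseat, and retest.

Test your first animal likewise, and discuss revision with your veterinarian before calling its results vagal. Evidence for the tachycardia warning is sparse, and even a passing implant may stimulate sympathetic fibers within the vagus.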